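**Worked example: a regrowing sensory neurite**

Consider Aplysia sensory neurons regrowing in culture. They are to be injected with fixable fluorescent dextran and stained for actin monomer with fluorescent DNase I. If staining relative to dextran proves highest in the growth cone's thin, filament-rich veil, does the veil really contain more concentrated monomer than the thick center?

Most people would first discount the veil's signal as binding to filament ends. Yet in cultured Aplysia cones, most peripheral staining washes out on live extraction, while more persists centrally.

Measure before discounting. Extract living sister cells for 3–5 minutes in stabilizing buffer with 1% Triton X-100, then fix them. Divide each region's mean background-subtracted staining by that of identically stained and imaged fixed-first cells. Report substantial, unequal fractions, and examine longer extraction and mitochondrial overlap before adjusting. With small or equal fractions, accept the thickness-corrected DNase I/dextran ratio.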